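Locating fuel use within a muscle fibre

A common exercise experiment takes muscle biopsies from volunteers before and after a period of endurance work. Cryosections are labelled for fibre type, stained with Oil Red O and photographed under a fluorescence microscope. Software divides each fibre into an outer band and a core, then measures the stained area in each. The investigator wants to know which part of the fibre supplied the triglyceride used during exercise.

Answering this requires confirmation with BODIPY 493/503 or electron microscopy. Oil Red O shifts the apparent distribution of lipid outwards, and can show a purely peripheral loss where BODIPY shows similar losses in both regions. Expect it to miss about half the droplets that BODIPY detects, or more. Its high background may conceal them, and it may also stain membrane lipids near the edge. Because every section shares these faults, a distorted result can be both consistent and statistically significant.

1. Mount each person's paired cryosections on one slide. Fix them, label fibre type and laminin, and apply BODIPY for 20 minutes in darkness.
2. Excite at 488 nm and report the emission window. The range 570–650 nm, well above the green peak, has been used with the aim of favouring triglyceride.
3. Image within about a day, since droplet counts can decline while stained area holds steady.
4. Separate the core from a 2 µm peripheral band, then repeat with 5 µm. The narrower band may better represent subsarcolemmal lipid.
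5. Using uniform thresholds, calculate content as 100 × stained area / region area. Report droplet density and size, and test the region-by-time interaction.
6. Begin with at least 13 fibres per type per biopsy, refining this by repeatedly subsampling a larger pilot set.
7. Measure the same fibres in serial sections. The effect should exceed the coefficient of variation, 100 × SD / mean, for which about 6% is a reasonable BODIPY benchmark.

If confirmation is impossible, report changes in staining, acknowledge that central depletion may have been missed, and make no claim of preferential peripheral use. Whole-fibre trends are less affected, although absolute values depend on the dye.

The supporting evidence is limited, and BODIPY is not proven unbiased. Staining adjacent sections with each dye shows whether they disagree in your own material.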